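When an injected antagonist fails to block a drug's behavioral effect, it may have reached too few brain receptors, however potent it is in vitro. For α7 nicotinic receptors in mice, the usual antagonist, methyllycaconitine (MLA), appears on thin evidence to occupy only about a sixth of brain receptors at 10 mg/kg. Another blocker, NS-6740, occupies nearly all of them at 10 mg/kg and abolishes an α7 agonist's improvement of object recognition memory.

The tempting mistake is to give MLA, see the drug's effect persist, and conclude that α7 is not involved. That conclusion requires the receptors to have been blocked. If most remain free, a drug acting entirely through α7 could keep working, just as one acting elsewhere would.

Poor brain entry is the likely reason for MLA's low apparent occupancy. Alternatively, the measurement may understate blockade in the living animal, for example if MLA leaves the receptors during tissue preparation. Either way, a negative result needs evidence that the blocker worked.

Results with MLA differ between labs, so check your own system. Give a known selective α7 agonist with and without your MLA dose, alongside a vehicle group, using your route, timing and task. If its benefit over vehicle survives MLA, a negative MLA result for your compound is uninformative.

For a new experiment, a workable approach is to choose the blocker and dose by measured brain occupancy. One schedule is NS-6740 at 10 mg/kg subcutaneously, 10 minutes before the agonist and 40 minutes before training. This works against the partial agonist BMS-933043 (0.3 mg/kg subcutaneously) in male C57Bl/6 mice tested for 24-hour object recognition. It isn't established that this schedule carries over to other agonists, tasks or animals, or that it blocks behavioral effects better than MLA.

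NS-6740 is a silent agonist, meaning that it desensitizes α7 with little channel opening. It also inhibits serotonin 5-HT3A receptors at micromolar concentrations in vitro, which matters if your compound acts there. Include a blocker-only group, ideally under conditions where untreated animals remember well enough to reveal impairment.

MLA blocks α7 well in vitro. Brain entry is also no obstacle at peripheral receptors or with direct brain infusion, although the dose must still be adequate. MLA can block a drug's cognitive benefit in mice, and a properly controlled block by any route still supports α7 involvement. By default, however, report a failure of systemic MLA to block as inconclusive, and keep brain α7 as a candidate mechanism until you have verified that the receptors were blocked.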